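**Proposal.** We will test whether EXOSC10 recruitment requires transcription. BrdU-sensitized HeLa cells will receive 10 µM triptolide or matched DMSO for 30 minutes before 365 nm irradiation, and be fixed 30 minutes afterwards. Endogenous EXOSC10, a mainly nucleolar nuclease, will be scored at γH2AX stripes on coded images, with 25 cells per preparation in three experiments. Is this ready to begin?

**Review.** Scoring by eye invites bias, but coding the images answers that. My concern is that you seek a decrease in a signal whose source is largely tied up elsewhere. Concentrated pools visually overpower weak accumulations and probably starve them of protein. With EXOSC10 in nucleoli, even your DMSO stripes will be hard to see, so a real triptolide effect could pass for no difference.

Please add 40 nM actinomycin D one hour before irradiation to bring EXOSC10 into the nucleoplasm. The control must be vehicle plus this dose. Give it to the triptolide arm as well, adding triptolide for the last 30 minutes, and confirm equivalent nucleolar release in unirradiated cells.

A transcription inhibitor in the control may seem odd, but 40 nM preferentially affects RNA polymerase I, while recruitment appears to depend on polymerase II. Specify the concentration explicitly, because a dose such as 8 µM would impair recruitment in the control too.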